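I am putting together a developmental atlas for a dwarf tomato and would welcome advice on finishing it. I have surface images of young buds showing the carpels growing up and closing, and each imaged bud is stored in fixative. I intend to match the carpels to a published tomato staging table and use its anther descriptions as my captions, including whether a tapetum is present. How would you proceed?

Write the anther captions from sections of those same buds. Tables bundle organs together, but a slowly changing carpel can look similar across several anther stages. In short-day tobacco, the inner tapetum appears around two days before carpel fusion, though that timing may not transfer to tomato. Score carpels, inner tapetum and outer tapetum separately, confirm fusion in the sections, and arrange the buds by pistil length. Keep those that disagree with the table. If a carpel shape occurs both with and without a tapetum, do not use it to predict one.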